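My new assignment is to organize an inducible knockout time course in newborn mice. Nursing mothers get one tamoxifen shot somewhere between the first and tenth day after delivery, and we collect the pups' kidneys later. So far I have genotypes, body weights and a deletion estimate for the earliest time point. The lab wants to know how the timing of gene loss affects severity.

I cannot carry that early estimate forward, even with a weight correction, because measured late deletion might be tenfold below the prediction. Evidence across genes is sparse, so I will pilot our own locus on each injection day.

Beyond week one, my assay must resolve about 1%. Copy ratios across the floxed region are too noisy for that, and leftover excised circles can pass as intact alleles. Every age therefore gets calibrated digital PCR for the recombined junction, with at least 100 positives. I will compare severity only where deletion matches.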